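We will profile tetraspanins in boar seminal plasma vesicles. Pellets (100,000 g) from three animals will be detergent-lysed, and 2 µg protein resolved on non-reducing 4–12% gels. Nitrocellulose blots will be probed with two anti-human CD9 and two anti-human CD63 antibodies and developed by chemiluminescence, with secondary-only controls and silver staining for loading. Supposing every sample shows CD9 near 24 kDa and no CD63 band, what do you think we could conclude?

You could conclude that the pellets from all three boars contain CD9, but you could not conclude that they lack CD63. The supportable wording is that CD63 was not detected with these two anti-human antibodies.

The CD9 result largely validates itself. A band at the expected size in every animal, absent from the secondary-only controls, is good evidence that an antibody recognises pig CD9. It also shows that extraction, transfer and detection worked.

That success does not carry over to CD63, because cross-reactivity depends on each epitope. Many tetraspanin antibodies bind the large extracellular loop, which is the region that varies most between species, and a few substitutions can abolish binding. Using two antibodies helps less than it seems, since both may recognise the same part of that loop. Non-reducing gels preserve the disulfide bonds these epitopes often need, but cannot compensate for a different sequence. None of the planned controls addresses this: silver staining shows that protein was loaded, and secondary-only blots reveal false positives. Vesicles rich in CD63 that the antibodies cannot bind would give exactly the result you describe.

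Add a human vesicle or cell lysate to confirm that the antibodies work, and a pig lysate expected to contain CD63, such as platelets, on the same blot. Look for a broad smear at roughly 30–60 kDa, since CD63 is heavily glycosylated, and include a heavier vesicle load, as 2 µg is modest.

If the human control is positive and the pig control is blank, the vesicle result is uninformative, and you need a pig-reactive antibody or mass spectrometry. If the pig control is clearly positive while the vesicle lanes stay blank, you can report that CD63 is scarce or below detection in these preparations.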